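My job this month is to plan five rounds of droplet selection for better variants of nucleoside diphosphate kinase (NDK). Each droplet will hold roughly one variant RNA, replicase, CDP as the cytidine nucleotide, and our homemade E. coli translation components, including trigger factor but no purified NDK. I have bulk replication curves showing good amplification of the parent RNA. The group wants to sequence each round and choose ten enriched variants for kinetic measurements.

Enrichment will reflect enzyme quality only if each RNA depends on its own product for CTP. Good bulk amplification does not show that. If host NDK rides in with the translation components, inactive variants get CTP for free, and I could end up choosing whichever RNAs copy fastest.

So the mixture comes before the selection. Trigger factor goes first, because this dispensable chaperone can retain substantial NDK activity even after stringent repurification. Should our variants need it to fold, I will accept only a batch that tests clean.

The other tagged proteins need two stringent affinity passes. I will wash the ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, then remove the wash buffer.

Since this approach rests on one laboratory's preparations, I want my own check. I will measure CTP-dependent ATP formation from ADP in the finished mixture against a blank and 1.6 and 16 nM NDK. Cleaning may cost translation yield, so I must also see replication respond to NDK mRNA before I commit the library.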